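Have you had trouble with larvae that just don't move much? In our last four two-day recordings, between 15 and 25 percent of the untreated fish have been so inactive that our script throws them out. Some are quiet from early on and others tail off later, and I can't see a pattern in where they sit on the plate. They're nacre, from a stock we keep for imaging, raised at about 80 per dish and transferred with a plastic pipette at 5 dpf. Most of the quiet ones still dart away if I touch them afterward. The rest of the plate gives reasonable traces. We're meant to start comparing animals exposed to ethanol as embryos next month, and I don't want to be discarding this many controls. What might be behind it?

That's a high proportion, and I'd first suspect larvae that are slightly compromised before recording. A touch response doesn't rule that out.

- Uninflated swim bladders are my best bet for those quiet from the start, since they sit on the bottom but can still dart. Raise about 50 per 90 mm dish in shallow, clean medium, remove debris daily, and load only inflated larvae.
- Transfer injury could explain those that tail off. Use a smooth, wide-bore pipette, let them sink out, and allow overnight recovery.
- Tracking may be missing them, because nacre give poor contrast. If quiet wells show swimming on video, adjust the detection threshold and background.
- The stock may be weak from inbreeding or a transgene. If the other fixes fail, outcross it or switch to a vigorous pigmented line.

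Watch the existing video first. Then score swim bladders before loading one trial plate, comparing usual with gentler rearing and transfer, and include pigmented wild types. Afterward, inspect the quiet fish for torn fins, cloudy muscle and edema. If everyone fades late, look at evaporation, and try sealing full 650 µL wells with optical qPCR film to hold salinity steady. Larvae tolerate this at your ages, but exclude wells with bubbles, which disrupt tracking.

Embryonic ethanol can itself impair swim bladder inflation and movement, so discarding inactive fish could erase your effect. Set exclusion rules beforehand, based on death, injury or tracking failure, and report inflation and exclusions for each group, analyzing with and without uninflated larvae.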